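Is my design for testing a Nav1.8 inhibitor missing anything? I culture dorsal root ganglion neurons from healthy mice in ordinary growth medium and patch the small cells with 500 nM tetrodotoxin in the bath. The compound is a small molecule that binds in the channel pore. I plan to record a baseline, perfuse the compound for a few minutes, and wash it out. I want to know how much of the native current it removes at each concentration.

Your design is fine, and you can use the cultures as they are.

Resting neurons become a problem when an agent works by detaching Nav1.8 from ankyrin-3. That anchor seems to matter mainly after sensitization has brought extra channels to the surface, so uninjured cultures need cAMP stimulation just before recording to reveal an effect. Your compound binds the pore and directly blocks channels already carrying current, so it needs no such step.

Use sodium-isolating solutions, choose cells under 30 µm, and compensate series resistance by 60–80%. Hold at −70 mV and find the voltage giving peak current with 100 ms steps from −60 to +60 mV. Repeat that pulse at a fixed interval until the baseline is stable, then perfuse until inhibition levels off.

Calculate the fraction blocked as 1 − (current in compound/baseline current), and fit it against concentration. Washout and time-matched vehicle recordings will separate block from rundown. Report your holding potential and pulse rate, because both can affect potency. If the current does not fall, take that at face value for these conditions.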